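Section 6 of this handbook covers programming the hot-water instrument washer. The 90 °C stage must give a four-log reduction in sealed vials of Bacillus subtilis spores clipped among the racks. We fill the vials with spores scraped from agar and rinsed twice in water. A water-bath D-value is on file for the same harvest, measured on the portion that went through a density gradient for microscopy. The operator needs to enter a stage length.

1. Measure the kill time on the twice-rinsed stock that fills the vials. Lightly washed spores, particularly from agar, outlast their purified counterparts in wet heat, so the filed D-value risks too short a stage. Matching core water, calcium dipicolinate or germination would not justify using it.

2. Heat vials at 90 °C for a series of times, cool them and count survivors. Repeat with an independent harvest, because batches vary.

3. Plot log10(N/N0), where N/N0 is the surviving fraction, and read the time to −4. Curves can bend, so use 4 × D, with D = −1/slope, only if yours stays straight.

4. Take the slower harvest's time and add heating lag and a batch margin. No established multiplier can replace this measurement.

5. Verify at the coldest rack position with the same stock, loading enough spores to demonstrate four logs. Evidence for the purity effect comes mainly from dense suspensions of a few strains, so your own vials must decide.

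6. Record the cleanup and remeasure whenever it changes, since resistance may change too.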